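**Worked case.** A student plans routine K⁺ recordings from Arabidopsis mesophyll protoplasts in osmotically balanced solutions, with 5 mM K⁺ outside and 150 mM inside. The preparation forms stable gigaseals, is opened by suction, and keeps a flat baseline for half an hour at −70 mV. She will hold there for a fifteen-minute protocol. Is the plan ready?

Swelling is the familiar hazard with wall-less cells, but the solutions are balanced. The plan also keeps a fragile sample under one imposed condition for a long time, and such a condition can itself cause deterioration.

There is a precedent in leaf protoplasts. Those that enter whole-cell mode before a gigaseal often develop a growing inward current at negative holds and are lost, for unknown reasons. Such cells are better held at 0 mV during settling and between pulses, despite their open K⁺ channels, and usually stabilize within ten minutes.

That advice, however, concerns entry without a prior seal. This student's cells seal first, and remain steady at her chosen voltage for twice as long as she needs. She should seal, break in and hold at −70 mV as planned.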